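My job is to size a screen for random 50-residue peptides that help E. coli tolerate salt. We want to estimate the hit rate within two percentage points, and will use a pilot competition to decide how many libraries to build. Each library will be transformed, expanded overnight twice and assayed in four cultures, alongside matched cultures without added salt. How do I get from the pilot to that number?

Peptides that simply improve growth are the obvious concern, but the matched cultures will identify those.

My calculation depends more on how many independent trials a propagated pool provides. Replication with mutation adds new names to a list without adding fresh draws, so precision calculated from the list's length is overstated.

If a pilot clone leaves many near-identical descendants, they can pass the filters in every culture. I would overestimate each library's yield and build too few. Their shared success or failure would also skew the hit rate I plan around.

I'll therefore cluster the pilot first, using single linkage on pairwise mismatches, flanks included, at a cutoff where the families are stable. Their most precisely measured members will give the hit rate, p. For a 95% interval, I need roughly 1.96²p(1 − p)/0.02² families, or about 865 if p is 0.1. I'll divide that by the pilot's detectable families per library and round up.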